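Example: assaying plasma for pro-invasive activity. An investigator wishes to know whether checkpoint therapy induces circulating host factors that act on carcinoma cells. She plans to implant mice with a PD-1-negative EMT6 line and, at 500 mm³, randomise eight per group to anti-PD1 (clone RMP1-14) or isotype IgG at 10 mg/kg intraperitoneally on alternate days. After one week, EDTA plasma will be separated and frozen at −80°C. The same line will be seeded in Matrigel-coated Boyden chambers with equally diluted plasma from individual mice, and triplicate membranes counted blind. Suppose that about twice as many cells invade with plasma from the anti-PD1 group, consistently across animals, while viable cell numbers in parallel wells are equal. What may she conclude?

Consider what an EMT6 cell meets when it settles on the Matrigel. The plasma will still contain injected antibody, because IgG persists for days, dosing is frequent and freezing preserves it. Even after dilution, the cell could be bathed in micrograms per millilitre, as a rough estimate. Could that stimulate or attract it directly? The cell has no PD-1 to bind, and control cells meet a comparable dose of isotype IgG, which covers general antibody and Fc effects. RMP1-14 would need an off-target interaction strong enough to double invasion, and that is unlikely. Adding it to control plasma would be an easy confirmation, but the interpretation doesn't hinge on it.

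Over the following hours, the cell needs divalent cations to grip the matrix and run its metalloproteinases, so carried-over EDTA could hinder it. Dilution into medium supplies calcium and magnesium, however, and both groups receive the same amount of chelator. Any effect should be shared, and it would not produce a consistent twofold difference between treatments. The equal viable counts also show that the cells are surviving and multiplying similarly, so the extra cells beneath the membrane reflect more of them crossing it.

She can conclude that anti-PD1 treatment changes the plasma of these tumour-bearing mice so that it supports about twice as much EMT6 invasion in vitro. Since the carcinoma cells lack the target, this is best read as a host-mediated response acting through circulating factors. The assay does not identify those factors or the cells that release them, which could include tumour cells responding to activated immune cells, and it does not show increased metastasis. Plasma from treated tumour-free mice would tell her whether the host produces the activity on its own.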